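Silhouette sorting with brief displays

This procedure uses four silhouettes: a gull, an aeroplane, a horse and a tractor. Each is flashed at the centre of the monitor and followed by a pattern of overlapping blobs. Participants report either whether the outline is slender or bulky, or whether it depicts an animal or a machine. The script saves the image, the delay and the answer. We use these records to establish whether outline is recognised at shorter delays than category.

One mask can hide silhouettes unequally. If slender ones disappear most, answering "slender" after seeing nothing inflates only outline accuracy.

1. Run present/absent trials, half blank, across delays, because pooled sorting accuracy conceals unequal visibility.
2. Calculate d′ = z(hits) − z(false alarms) per participant, silhouette and delay. Compare intermediate delays, because floor and ceiling hide differences.
3. Adjust each silhouette's contrast until detection matches, so that seeing nothing favours neither answer.
4. Retest detection, because this remedy is little tested.
5. Keep each silhouette's settings across both tasks, so that their inputs are identical.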